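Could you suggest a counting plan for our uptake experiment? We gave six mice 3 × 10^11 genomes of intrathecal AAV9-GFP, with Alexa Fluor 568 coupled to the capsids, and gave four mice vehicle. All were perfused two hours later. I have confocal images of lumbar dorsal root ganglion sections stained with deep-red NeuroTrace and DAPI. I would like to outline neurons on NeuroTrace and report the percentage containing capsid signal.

Your plan is suitable. Outlining on NeuroTrace becomes unreliable when transduction changes the counterstain. After weeks of strong expression from a dose like yours, some of the brightest GFP neurons can lack Nissl staining, and other neurons can be replaced by satellite cell nodules. Such tissue needs a search of the GFP channel for missed neurons, along with lesion scoring.

Your mice were perfused at two hours. That is too early for GFP to accumulate or for nodules to replace neurons, so you can count in the usual way.

1. Code the images so that the person drawing outlines does not know the treatment. Use the same lumbar levels in every mouse, with sections spaced far enough apart that no neuron is counted twice.
2. Hide the capsid channel and outline every NeuroTrace-stained neuron with a visible nucleus. This keeps bright cells from attracting more attention than unlabeled ones.
3. Use DAPI to keep the surrounding satellite cells outside each outline. Capsid lying around a neuron could otherwise be scored as uptake.
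4. Measure the capsid signal within the outlines in unsaturated optical sections, all acquired with the same settings.
5. Set one threshold from the identically processed vehicle ganglia and apply it to every image.
6. For each mouse, calculate 100 × P/N, where N is the number of outlined neurons and P is the number of those above threshold. Show the six values with their mean and spread, treating the mouse as the replicate.

Describe the result as the percentage of neuronal profiles with detectable capsid signal, since uptake does not guarantee later expression.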